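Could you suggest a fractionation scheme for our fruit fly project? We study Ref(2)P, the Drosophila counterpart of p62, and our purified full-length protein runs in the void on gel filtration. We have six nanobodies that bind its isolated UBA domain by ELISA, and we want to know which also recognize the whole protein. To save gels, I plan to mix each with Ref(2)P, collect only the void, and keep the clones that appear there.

A void-only screen could label a strong binder as negative. UBA binding can break up PB1-mediated oligomers, moving both partners to later fractions. This is known for one p62 nanobody and needs testing in flies. Run Ref(2)P alone, each nanobody alone, and a PB1 mutant verified as assembly defective. Add excess nanobody and collect from the void through free binder, concentrating on the mutant's position and just before it. Score co-elution with full-length Ref(2)P anywhere as binding. Confirm late complexes by negative staining, and record separately which clones preserve assembly.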